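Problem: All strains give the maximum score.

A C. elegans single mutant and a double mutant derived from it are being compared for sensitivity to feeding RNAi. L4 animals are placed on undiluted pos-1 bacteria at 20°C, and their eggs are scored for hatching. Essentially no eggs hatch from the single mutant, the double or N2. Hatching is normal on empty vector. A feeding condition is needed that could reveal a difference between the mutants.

Closely spaced mixtures between 50% and 100% are called for when a clone works poorly in wild type and barely carries a sensitive mutant over threshold. Here N2 is fully affected too, so the clone is potent and may need substantial dilution.

Run an ordinary wide series, such as 100%, 50%, 25%, 10% and 3% RNAi culture in density-matched vector bacteria. Extend or refine it until the more sensitive single mutant shows low lethality. Then compare the double with both singles at that dose on one batch of plates.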